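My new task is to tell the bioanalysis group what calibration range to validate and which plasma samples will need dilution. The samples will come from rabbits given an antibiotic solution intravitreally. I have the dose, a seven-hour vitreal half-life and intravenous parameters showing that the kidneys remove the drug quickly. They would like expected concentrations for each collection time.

Most people would pipe vitreal loss straight into plasma and dilute the earliest tubes. But a comparably slow intermediate step could put my highest concentrations at 10–24 hours instead of 2, and roughly halve them. Reports conflict, and early peaks also occur, so I need a pilot.

I'll make the range cover both direct entry and an added transit compartment emptying within threefold of the vitreal rate. We'll sample often from the first hour to 24 hours, finishing at 42. With ocular and intravenous rates frozen, I'll fit the transit rate before assigning dilutions.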